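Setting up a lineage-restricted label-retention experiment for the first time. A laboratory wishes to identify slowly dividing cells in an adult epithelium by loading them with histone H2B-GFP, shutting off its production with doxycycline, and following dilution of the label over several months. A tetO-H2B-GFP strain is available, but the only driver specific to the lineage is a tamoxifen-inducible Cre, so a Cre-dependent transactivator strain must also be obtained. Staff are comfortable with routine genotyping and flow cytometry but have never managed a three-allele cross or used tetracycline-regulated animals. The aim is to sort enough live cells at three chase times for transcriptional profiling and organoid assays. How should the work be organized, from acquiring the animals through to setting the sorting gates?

Obtain a Cre-dependent tTA strain, such as ROSA-LNL-tTA, ideally validated in your epithelium with a similar driver and responder. Avoid rtTA, which doxycycline switches on. Cross CreER to tTA, then double carriers to tetO-H2B-GFP homozygotes, giving one quarter triples if unlinked. Genotype each allele separately and allow six to nine months.

Pilot a few triples, with and without tamoxifen, before expanding the colony, because even a tTA strain with a strong promoter can give no expression in a new cross. Give adults tamoxifen, typically 75 mg/kg daily for five days, and allow three to four weeks for loading. Confirm bright, lineage-restricted nuclei in sections. If they are dark, check stop excision and tTA RNA, and be ready to switch tTA strains. Once loading works, start doxycycline chow, commonly 625 mg/kg or more, replaced weekly. Check that dividing cells dim, and measure sort yields to size the cohorts.

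Try chases of four, eight and twelve weeks, shorter for fast-renewing tissue, with about four biological replicates each. Stagger the starts so harvests mix time points. Budget a few thousand cells per population for low-input RNA-seq and several thousand for organoids, pooling mice if necessary.

Gate live, single, EpCAM-positive, CD45/CD31-negative cells. Use GFP-negative tissue for background, unchased triples for full brightness, and tTA-negative responders and triples on doxycycline throughout for leak. Each division halves GFP, so start by calling cells within two or three halvings of full brightness retainers, standardizing settings with beads.

Compare against GFP-dim cells, because negatives include unrecombined cells and other lineages. Collect into lysis buffer for RNA and medium with ROCK inhibitor for organoids. Long-lived differentiated cells also retain label, so exclude them by markers where possible.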